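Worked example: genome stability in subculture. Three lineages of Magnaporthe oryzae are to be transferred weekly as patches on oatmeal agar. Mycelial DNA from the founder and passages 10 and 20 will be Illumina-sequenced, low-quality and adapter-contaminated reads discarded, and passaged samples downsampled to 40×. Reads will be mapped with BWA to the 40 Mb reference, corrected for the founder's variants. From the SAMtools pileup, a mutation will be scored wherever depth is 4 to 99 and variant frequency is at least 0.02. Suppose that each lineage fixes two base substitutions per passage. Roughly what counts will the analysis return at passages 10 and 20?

Let's put the real signal on the board first. Two fixed substitutions per passage gives us 20 per lineage at passage 10 and 40 at passage 20. They should appear in nearly every read covering them, so we will recover almost all that lie in mappable sequence.

Now we ask what else passes the filter. At 40×, one mismatching read has a frequency of 1/40, or 0.025, which exceeds 0.02. In fact, a single read is enough at any depth from 4 to 50, and that covers most of our genome. We have effectively defined a sequencing error as a mutation.

How many errors are there? We have 40 million positions read 40 times, or 1.6 billion bases. To keep false calls below the true count, we would need an error rate of around one in a hundred million. A rough rate for filtered Illumina reads is one in a thousand, giving 1.6 million errors, mostly at separate sites. Even one in ten thousand leaves 160,000. Discarding poor reads does not remove occasional errors in good ones, and correcting for the founder does not help, because each library acquires fresh errors. Misalignment in repeats only adds to the total.

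So we should expect on the order of a million calls per sample, perhaps a few hundred thousand with stringent base-quality filtering, and about the same number at passages 10 and 20. Equal depth gives similar error counts, and small differences in library quality will dwarf the 20 additional real mutations. The apparent early burst and plateau would say nothing about genome stability. To recover roughly 20 and 40 in this haploid fungus, we should require a variant frequency above about 0.8, at least ten well-mapped reads, support on both strands and absence from the founder.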